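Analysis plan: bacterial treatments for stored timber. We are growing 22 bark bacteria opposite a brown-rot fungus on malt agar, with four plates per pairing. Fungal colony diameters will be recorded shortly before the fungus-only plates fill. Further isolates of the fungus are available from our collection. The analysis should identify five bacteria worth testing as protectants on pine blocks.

Selection will use survival alongside diameter, because a small colony may recover and a large one may have died after spreading. We will move an equal-sized fungal plug from every plate to fresh agar, avoiding bacteria, and express regrowth as a percentage of fungus-only regrowth. We will add a second fungal strain, since killing can be strain-specific, and a non-antagonistic bacterium, since even inactive neighbors slow growth. Priority goes to bacteria that abolish or sharply reduce regrowth of one strain and inhibit the other more than the inactive neighbor does.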